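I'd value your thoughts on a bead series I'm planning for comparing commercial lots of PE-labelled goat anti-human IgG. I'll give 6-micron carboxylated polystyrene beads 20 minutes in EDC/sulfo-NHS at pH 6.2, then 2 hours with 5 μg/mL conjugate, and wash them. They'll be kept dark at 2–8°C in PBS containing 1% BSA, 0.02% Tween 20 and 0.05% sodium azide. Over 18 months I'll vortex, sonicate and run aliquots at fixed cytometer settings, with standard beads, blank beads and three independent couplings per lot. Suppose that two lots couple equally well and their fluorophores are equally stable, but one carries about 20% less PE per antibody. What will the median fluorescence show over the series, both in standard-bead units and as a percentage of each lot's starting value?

Let's begin with what the chemistry expects. EDC/sulfo-NHS coupling suits soluble proteins with accessible amines that tolerate mild aqueous conditions. PE-labelled IgG has plenty of lysines, and both components tolerate this pH. Cold, dark storage with BSA and azide also suits PE. The readout assumes that fluorescence scales with the amount of dye, which is reasonable because PE's chromophores are held within a large protein, limiting quenching between neighbouring molecules.

Now we should ask whether antibody could detach or degrade over 18 months and look like fading. The amide links are very stable, but some merely adsorbed conjugate could come off in Tween, and repeated sonication could cause some damage. Fluorescence alone wouldn't distinguish these losses from fading. To alter our comparison, though, they would have to differ between lots. Closing the gap would require the brighter lot to lose an extra fifth of its signal. With the same type of antibody, linkage, buffer and handling, we have no reason to expect that, and a shared fractional loss cancels in the ratio.

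We also rely on the cytometer staying comparable over time, which fixed settings alone cannot ensure. Our standard beads correct for that drift, while the blanks remove a background that should be small.

So we can write each blank-corrected signal as starting brightness multiplied by the fraction remaining. If the brighter lot starts at 100 standard-bead units, the other starts at about 80. If both eventually lose a tenth, purely as an illustration, they read 90 and 72. In standard-bead units, the lot with less PE will stay about 20% lower throughout. As percentages of their own starting values, both begin at 100% and their curves should overlap, whether flat or declining. We should keep both plots, since the first shows brightness and the second shows retention of signal.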